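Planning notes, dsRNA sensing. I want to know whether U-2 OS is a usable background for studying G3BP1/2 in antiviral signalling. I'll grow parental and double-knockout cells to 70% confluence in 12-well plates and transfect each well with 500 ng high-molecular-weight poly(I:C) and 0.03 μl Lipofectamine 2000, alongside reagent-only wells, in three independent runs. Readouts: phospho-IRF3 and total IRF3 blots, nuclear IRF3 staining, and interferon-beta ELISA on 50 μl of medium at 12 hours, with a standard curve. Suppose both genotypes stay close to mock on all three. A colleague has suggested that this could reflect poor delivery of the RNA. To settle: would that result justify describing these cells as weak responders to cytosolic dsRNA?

If I called these cells weak responders and was wrong, where would the error have hidden? The ELISA standards would validate the assay, total IRF3 would show that the protein is present, and reagent-only wells would set the baseline. None shows that RNA reached the cytosol, and all three readouts depend on that.

So I check the transfection mix. Lipofectamine 2000 is normally used at roughly 2 to 3 μl per μg of nucleic acid, or 1 to 1.5 μl for 500 ng. The planned 0.03 μl is about 30 to 50 times lower. A twofold shortfall might be tolerable, but here most RNA would remain uncomplexed, and any complexes would probably be negatively charged and poor at entry and endosomal escape. Free poly(I:C) might reach TLR3, but would barely engage MDA5 or RIG-I.

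I therefore wouldn't describe the cells as weak responders. Poor delivery is the likeliest explanation for that result, as my colleague suggests. I'd check whether 0.03 is a transcription error, then titrate around 1 to 1.5 μl per well, watching viability. I'd include a known responsive line such as A549, confirm cytosolic delivery in both genotypes through PKR phosphorylation, and sample IRF3 at 3 to 6 hours too.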